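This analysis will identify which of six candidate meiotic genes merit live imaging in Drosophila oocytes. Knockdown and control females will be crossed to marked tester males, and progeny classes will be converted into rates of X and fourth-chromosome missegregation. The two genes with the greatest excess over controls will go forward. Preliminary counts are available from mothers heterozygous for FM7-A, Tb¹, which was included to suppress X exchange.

The preliminary counts will be excluded from ranking. FM7-A is an X;4 translocation that places the essential X tip and rDNA on an unmarked fourth. Balancer sons lacking this chromosome die, including those homozygous for another fourth, so standard calculations would confuse its inheritance and lethality with knockdown effects.

We will rebuild all lines with FM7c and make a recessive fourth-chromosome marker homozygous, since outcrossing alone may retain the hidden piece. Recovery of marker-homozygous balancer males will be required before scoring begins. Only counts from rebuilt lines will determine which genes are imaged.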